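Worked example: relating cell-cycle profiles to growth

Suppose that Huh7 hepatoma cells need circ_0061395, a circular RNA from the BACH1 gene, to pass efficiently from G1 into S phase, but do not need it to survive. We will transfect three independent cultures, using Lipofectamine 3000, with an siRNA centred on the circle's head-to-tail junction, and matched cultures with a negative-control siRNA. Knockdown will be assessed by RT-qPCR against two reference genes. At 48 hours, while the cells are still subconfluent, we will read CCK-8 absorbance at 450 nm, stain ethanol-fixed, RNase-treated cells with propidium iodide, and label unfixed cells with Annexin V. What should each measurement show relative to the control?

My first thought is whether the siRNA could also silence linear BACH1. A guide of about 21 nucleotides centred on the junction matches only about ten consecutive bases at either corresponding site in the linear message. That is well short of the pairing needed for efficient cleavage, so substantial BACH1 loss is unlikely. Linear-specific primers can confirm this in the same cDNA.

Next I compare the timescales. Circular RNAs are stable, but siRNA cleavage bypasses their normal turnover, and knockdown should develop within roughly 12 to 24 hours. Huh7 cells double in roughly 24 to 36 hours, leaving about one cycle for cells to accumulate in G1. If controls double during that window while depleted cells increase 1.4-fold, I get about 70% of the control cell number, as a rough illustration.

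Could saturation hide that gap? The cultures are subconfluent, so controls should still be growing, and an ordinary CCK-8 incubation within the linear range should resolve it. Delayed cells may keep enlarging and metabolising, which would narrow the difference but probably not erase it.

I therefore expect RT-qPCR to show reduced circ_0061395, with linear BACH1 essentially unchanged. CCK-8 absorbance should be moderately lower. Propidium iodide should show a larger G0/G1 fraction, a smaller S fraction and a similar or smaller G2/M fraction, without an appreciable rise in sub-G1. Annexin V positivity should remain near the equally transfected control, since the lower absorbance reflects slower proliferation with survival intact.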